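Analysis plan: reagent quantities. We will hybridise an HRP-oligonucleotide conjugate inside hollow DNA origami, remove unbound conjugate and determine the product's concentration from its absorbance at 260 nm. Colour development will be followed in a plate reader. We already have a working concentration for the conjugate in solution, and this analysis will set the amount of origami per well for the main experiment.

Simply copying the conjugate's concentration could miss badly in either direction. Per mole, open tubes at pH 5 can be about fivefold slower with o-phenylenediamine, and slower still with TMB, despite four capture strands. Well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. Evidence is mixed and the discrepancy unexplained, so we will assume neither outcome. Using blank-corrected initial slopes in our own buffer and substrate, we will calculate r = rate per mole of origami / rate per mole of free conjugate, then divide the working concentration by r.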